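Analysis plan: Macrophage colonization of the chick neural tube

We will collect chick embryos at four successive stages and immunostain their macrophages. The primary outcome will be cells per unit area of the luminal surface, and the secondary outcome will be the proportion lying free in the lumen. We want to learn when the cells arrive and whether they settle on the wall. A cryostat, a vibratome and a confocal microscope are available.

Preparation could affect both outcomes. In E13.5 mouse pallium, cryosections on slides underestimate surface macrophages and leave some in the lumen or on the glass. Similar behaviour in chick would mimic late arrival or poor attachment, so we will start with the procedure that preserves the mouse cells.

Intact embryos will spend the night in 4% paraformaldehyde at 4°C. Tissue embedded in 1% agarose will be vibratome-cut at 500 µm. Each slice, still in agarose, will be enclosed in further 1% agarose between coverslips separated by 1 mm pillars. After setting, the coverslips will come off and staining will proceed within the gel. We will check antibody penetration at the counting depth.

Whether this reproduces living density in chick is unknown. Where reporter embryos are obtainable, we will count the same fields before and after staining and compare them with live images, since only live imaging can expose an even loss before the first count. Both outcomes will be scored from confocal stacks of embedded slices, with stages lacking a live comparison reported as provisional.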